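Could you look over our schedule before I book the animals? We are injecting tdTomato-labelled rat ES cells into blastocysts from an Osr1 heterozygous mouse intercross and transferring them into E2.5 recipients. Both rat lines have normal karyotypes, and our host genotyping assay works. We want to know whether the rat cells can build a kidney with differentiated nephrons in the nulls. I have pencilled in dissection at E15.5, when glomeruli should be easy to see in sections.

Move the dissection to E13.5. Rat cells colonise mouse kidneys poorly, so a null needs roughly 30–40% rat cells, measured in the tail, to form one. Embryos carrying that much rat tissue appear not to survive beyond E14.5, probably because of heart defects. At E15.5 you could have lost every rescue, and even E14.5 leaves no margin.

1. Dissect eleven days after transfer. Record viability, host genotype and kidney number for every embryo. Include non-null chimeras, which occasionally lack kidneys too, so never infer genotype from anatomy.
2. Dissociate each tail and measure the tdTomato-positive percentage by flow cytometry. Do not substitute lung, which does not track the kidney. Check that tail and kidney values agree in non-null littermates, since rescued kidneys are enriched for donor cells.
3. Plot kidney number against tail percentage for each genotype and line. Among nulls, your threshold lies between the lowest value with kidneys and the highest without.
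4. Divide nulls with kidneys by live null chimeras, separately above and below that threshold. If no null reaches about 30–40%, absent kidneys are inconclusive.
5. Obtain your nephrons in culture. Grow some kidneys on filters in DMEM with 10% serum for five to seven days, then stain for WT1, PAX2 and LTL.
6. Use others for species-specific RT-qPCR, because fluorescence can hide unlabelled host cells. Normalise mouse transcripts to mouse Gapdh. Expect little mouse Six2 or Ret relative to non-null chimeras, with mouse Foxd1 persisting in the mixed stroma.

The threshold and survival limit rest on thin evidence, so check them against your own plot and viability records. Success would show kidney formation and differentiation, while leaving function and postnatal survival unproven.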